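Anyone staining HEK293 cells would naturally assume that, with nothing overexpressed, Wnt pathway proteins sit where they normally belong. However, an adenoviral protein resident in the line collects them into a large aggregate, which can pass for a signalling complex.

Users of fly S2 cells may likewise take slow nuclear entry of clock proteins for biological timekeeping, when some sublines are probably just short of an import factor. Whether through a surplus or a shortage, a trusted stock shapes a process that it was never vetted for. Keep this in mind when planning crosses such as the following.

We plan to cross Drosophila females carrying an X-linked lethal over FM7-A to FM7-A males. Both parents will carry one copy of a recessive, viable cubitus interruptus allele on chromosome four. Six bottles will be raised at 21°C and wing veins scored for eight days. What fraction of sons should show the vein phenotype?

The textbook answer of one quarter treats the balancer as those workers treat their cells, as normal outside its advertised purpose. Its hidden feature is a rearrangement, and the resulting gap in the progeny would look like male lethality of the wing allele.

FM7-A is an X;4 translocation. Ts(1) carries Bar and Tubby, while the unmarked Ts(4) is a fourth chromosome bearing the rDNA and essential X tip. Surviving sons here carry Ts(1) and need Ts(4), so expect essentially none with the phenotype. To obtain such males:

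1. Write both pieces into every cross, and check that each required parent can live.
2. Rebalance the lethal over fluorescent FM7c, then make the marker homozygous, which eliminates Ts(4).
3. If FM7-A must stay, supply the X tip with Dp(1;f)1187.
4. Wherever FM7-A remains, measure yields in a pilot with the sexes scored separately, and scale up from the lower confidence limit.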